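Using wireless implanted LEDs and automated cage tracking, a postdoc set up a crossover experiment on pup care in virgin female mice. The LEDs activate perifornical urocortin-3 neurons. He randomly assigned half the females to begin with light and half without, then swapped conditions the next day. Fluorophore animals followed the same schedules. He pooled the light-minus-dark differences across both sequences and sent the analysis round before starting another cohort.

Counterbalancing fails here because the starting condition can change whether stimulation works at all. Females that first meet pups in the unlit session may acquire parenting that survives later activation. Pooling them with the others dilutes the effect, and wireless delivery does nothing to prevent this learning.

He should plot the existing sequences separately, each against its matching controls. That is also a useful check, as direct evidence for the order effect is scant. In the light-first sequence, improvement on day two could simply reflect practice.

For the next cohort, he should allow no pup contact during habituation and assign everyone LED ON, OFF, then ON. Fluorophore animals need the same illumination and spacing. Encounters should last five minutes from first snout contact, with someone watching to intervene at any bite. The tracker must retain non-retrievers as censored observations.

He should then test group by session, expecting the clearest deficit at the second illumination, when controls are still improving. That deficit may include cumulative effects of stimulation as well as acute ones.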